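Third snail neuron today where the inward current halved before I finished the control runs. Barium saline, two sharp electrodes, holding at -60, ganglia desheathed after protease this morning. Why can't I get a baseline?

With three in a row from one preparation, my best bet is that the cells are deteriorating from the protease plus two impalements. Injury lets in sodium and divalents, and calcium channels run down in a loaded cell. Sharp electrodes cause little washout, so that is unlikely to be the reason.

Look at today's holding current and input resistance first. On the next cell, once the current starts falling, stop pulsing for two or three minutes at -80, then retest from -60.

- If holding current has grown and input resistance has fallen, it's damage. Prepare fresh ganglia with about half the protease exposure and rinse well, or desheath mechanically. Let them recover for an hour in normal saline, impale there, and wait ten minutes for the membrane to seal before changing to barium.

- If rest restores the current, inactivation is accumulating. Use 20 to 50 ms steps every 30 to 60 s and hold at -70 or -80. Keep the cell clamped in barium, where it can otherwise fire long plateaus.

- If leak is steady but the late current is turning outward, potassium current is masking the inward current. Replace some sodium with 30 to 50 mM TEA and add 4 to 5 mM 4-AP, checking the pH. Subtracting a trace in cadmium at the end helps isolate the barium current.

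- If the recorded voltage falls short of the command, the current electrode is blocking. Replace it with a lower resistance one, around 2 to 5 megohms for a large cell.

If all of those look fine, suspect the barium. Make fresh saline without sulfate, phosphate or bicarbonate, and compare a cell in calcium. If that one holds steady, you may have the uncommon decay in which snail barium currents shrink with each pulse despite rest. Brief, strong hyperpolarization can stop it, so try 50 ms at -200 mV immediately before each step, if your clamp can reach it, and watch the leak. Those settings may need adjusting for your cells, so compare repeated steps with and without the prepulse. If it doesn't help, work in calcium or apply barium only briefly.

Start your controls once the peak stays within about 5% for five minutes. If a slow decline remains, bracket each treatment with control and wash, and compare against untreated cells on the same schedule.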